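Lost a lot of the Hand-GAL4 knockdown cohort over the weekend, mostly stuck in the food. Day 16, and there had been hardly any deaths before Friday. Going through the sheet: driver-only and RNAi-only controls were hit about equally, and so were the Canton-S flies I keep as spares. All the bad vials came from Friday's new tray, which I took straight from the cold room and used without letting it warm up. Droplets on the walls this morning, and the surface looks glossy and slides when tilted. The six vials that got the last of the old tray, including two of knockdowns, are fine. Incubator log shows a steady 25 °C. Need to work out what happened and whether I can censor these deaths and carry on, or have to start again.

This looks like condensation from the cold tray, perhaps with a soft batch of food. Deaths followed the tray regardless of genotype, and the old-tray knockdowns are fine, so I can censor them. Whether I carry on depends on how many flies remain.

1. Today I'll move survivors to dry, room-temperature food without CO2, laying the vials on their sides until the flies have dried off.
2. I'll censor every new-tray vial in full at Friday's transfer, survivors included, since picking out individual deaths could bias the curves. Earlier deaths still count. I can follow the survivors separately as supporting data.
3. I'll leave a few unused vials from that tray at room temperature overnight under gauze. If they dry and firm up, it was condensation. If the surface still slides, the batch is watery or short of agar and gets thrown out.
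4. I'll count the unexposed flies per genotype and sex. I'd want about 100 each, and six vials won't provide that, so this run becomes a pilot and I'll set up fresh crosses today, with all controls alongside.

From now on, trays warm up for at least two hours, and I check for droplets and tilt a vial before flipping. New batches get spread evenly across genotypes, and get their first use early in the week, when I'm here to catch trouble.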